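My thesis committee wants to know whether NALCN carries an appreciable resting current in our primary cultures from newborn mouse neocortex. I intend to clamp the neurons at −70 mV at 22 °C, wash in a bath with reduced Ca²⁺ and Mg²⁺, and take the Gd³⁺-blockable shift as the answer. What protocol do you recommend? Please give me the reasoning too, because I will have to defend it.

The shift at −70 mV cannot settle your committee's question. In this preparation, with TTX present, the response is inward at −80 mV and below, small at −70 mV, and reverses near −60 mV. NALCN should reverse near 0 mV. Steps to −60 and −50 mV also evoke outward current that activates and inactivates.

You can state that behavior firmly, but its cause is unsettled. A Gd³⁺-sensitive outward current may cancel NALCN near rest, yet neither component's identity is established. Leak through weak seals also increases in low Ca²⁺ and is blocked by Gd³⁺, though it can't explain the outward kinetics.

Work in 1 µM TTX, since voltage-gated sodium channels otherwise supply roughly nine-tenths of the net response at your holding potential. From −70 mV, deliver 50 ms steps spanning −100 to −50 mV and average the final 5 ms. Collect these with both divalents at 1.1 mM and at 0.2 mM, then repeat the pair with 10 µM Gd³⁺. At each voltage, compute:

D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]

Reversal well below 0 mV or time-dependent outward current marks a mixture. Contamination appears minimal at −100 mV, so scale from there by the ratio of driving forces, giving 0.7 × D(−100) at rest.

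This assumes pure, ohmic NALCN and could err either way. Additional inward currents would raise it. Conversely, if neurons lose NALCN conductance on hyperpolarization as HEK293 cells do in divalent-free solution, which is unknown, it could be nearly threefold too low. Require a plateau in D(V)/V at the most negative steps and no decay of inward current during them. Failing either leaves the estimate unresolved, and passing doesn't prove constant conductance up to rest.

Monitor the seals and confirm NALCN by knockout or knockdown. Use the resting value alone only if D(V) is linear and heads to zero near 0 mV. Otherwise, show your committee both the net resting current and the scaled estimate.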